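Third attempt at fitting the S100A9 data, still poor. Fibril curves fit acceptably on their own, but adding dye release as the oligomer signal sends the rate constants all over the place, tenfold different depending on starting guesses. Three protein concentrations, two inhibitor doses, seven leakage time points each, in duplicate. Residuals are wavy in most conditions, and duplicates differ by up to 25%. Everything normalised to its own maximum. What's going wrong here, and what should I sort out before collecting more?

Your parameters are probably underdetermined, and the wavy residuals suggest a mismatch between model and signal. I'd work in this order:

1. Undo the leakage normalisation, which erases concentration and inhibitor effects on amplitude. Use blank-subtracted percentage of detergent release, with one shared scale factor.
2. Fix the fibril parameters and fit only oligomer formation and loss. Profile each parameter, fixing or combining those with flat profiles.
3. Check that leakage tracks oligomers. Dilute a peak sample to test linearity, and run native S100A9, fibrils and inhibitor alone at matched calcium. If the inhibitor cuts leakage more than its kinetic effect predicts, add it to preformed aggregates to check whether it neutralises existing oligomers.

If waves persist, add terms for whichever controls leak, or treat leakage qualitatively. Before collecting more, simulate your design with 25% noise and check that you can recover known constants.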